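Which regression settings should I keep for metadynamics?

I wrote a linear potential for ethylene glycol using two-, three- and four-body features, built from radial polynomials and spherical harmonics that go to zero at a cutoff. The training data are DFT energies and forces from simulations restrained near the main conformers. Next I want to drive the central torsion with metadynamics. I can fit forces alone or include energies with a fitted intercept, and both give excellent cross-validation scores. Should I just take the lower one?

I would use neither. Fix the one-body terms to the energies of isolated atoms.

When all your atoms are far apart, every feature is zero and only the intercept remains. An intercept near the average training energy says that atomizing glycol costs nothing. A force-only fit leaves that cost unspecified. This affects the fitted coefficients, so even a torsion with every bond intact can run downhill where there should be a barrier. Metadynamics will push you into just such regions, while cross-validation never visits them and tends to slightly prefer these fits.

1. Run single-atom calculations for triplet carbon, doublet hydrogen and triplet oxygen, with the functional, basis and other settings used for your data.
2. Make the energy target E_total − 2E0(C) − 6E0(H) − 2E0(O). It should amount to several negative eV per atom.
3. Turn off the intercept and all automatic centering, and fit these targets jointly with forces. This is the step that matters most, because your features must now produce a deep binding well.
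4. Apply an inner cutoff to the many-body features to suppress short-distance oscillations. Let a low-degree pair basis handle repulsion.
5. Solve for the coefficients c that minimize ‖Ψc − t‖² + λ‖Γc‖², with Ψ and t the weighted features and targets. Use a diagonal Γ with entries Σ(n^p + l^p) over radial and angular indices, approximating each feature's pth derivative.
6. Select λ and p using validation errors plus a few extended DFT torsion and stretch scans. Somewhat worse forces are acceptable if false dips disappear.
7. Test new scans, run a pilot simulation at your production temperature, and recompute its snapshots with DFT.

Do not skip the last step. Support for the reference choice comes from very few small-molecule scans, and a sensible profile can still have an inaccurate height.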